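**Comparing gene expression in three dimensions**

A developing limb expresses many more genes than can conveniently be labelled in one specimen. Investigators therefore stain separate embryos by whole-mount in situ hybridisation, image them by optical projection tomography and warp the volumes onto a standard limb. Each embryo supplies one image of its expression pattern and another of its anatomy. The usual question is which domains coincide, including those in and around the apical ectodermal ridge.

The most consequential choice is made at the staining bench. Anatomy is recorded through autofluorescence, which dark NBT/BCIP obscures. A ridge stained deeply enough for a handsome photograph may therefore be missing from the image on which its landmarks must be placed. Intuition suggests that its signal will be displaced outward, leaving a gap. In practice it spreads into the underlying mesenchyme and mimics coexpression. Poor landmarks and limited resolution probably both contribute.

Begin by scanning a graded staining series, and select a depth that displays the pattern with the autofluorescence unbroken. Where a thin landmark tissue expresses the gene strongly, substitute a peroxidase-linked antibody and fluorescent tyramide amplification, withholding glutaraldehyde to reduce background. The reference should be unstained, matched for stage and fixed in 4% paraformaldehyde with 0.2% glutaraldehyde to enhance its autofluorescence.

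Next, assign landmarks to the ridge, the boundary with the flank and proportional positions along the axes. Compute a thin-plate spline from the anatomy, verify the match, and transfer that warp to the expression channel. For an unfamiliar gene, merge roughly four or more specimens at each voxel. The median is conservative and tolerates outliers, whereas the mean is more inclusive but weighted towards dark specimens. Systematic artefacts survive both.

The benefit of fluorescence has not been quantified, and even fluorescent maps cannot dependably allocate expression to thin neighbouring layers. Estimate your own error by mapping markers of adjacent, separate tissues, and regard overlaps of similar depth as undecided. Because some genes do span both layers, test apparent coexpression in unwarped scans, sections or doubly labelled specimens.

When only dark scans exist, restrict conclusions to broad domains and label overlap bordering the stained epithelium as probably spurious. Chromogenic intensity also understates high expression, so it serves to describe gradients within an embryo and should not be used to compare absolute levels between embryos.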